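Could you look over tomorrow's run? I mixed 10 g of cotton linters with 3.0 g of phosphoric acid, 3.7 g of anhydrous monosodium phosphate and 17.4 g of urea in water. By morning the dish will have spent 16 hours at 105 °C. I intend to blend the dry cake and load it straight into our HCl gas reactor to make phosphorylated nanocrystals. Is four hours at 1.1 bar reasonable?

Those settings are fine, but tomorrow is too soon. Your cake will probably still hold over half its urea, however white and dry it looks. In that state, room-temperature HCl gas turns it black almost immediately, and washing cannot rescue it.

Continue heating at 105 °C with ventilation for two to three days in total, weighing periodically. Your 34.1 g of solids should approach 16.7 g, plus a little retained ammonia. Stop when the weight has nearly settled, then gas a pinch. If it blackens, heat the rest longer.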